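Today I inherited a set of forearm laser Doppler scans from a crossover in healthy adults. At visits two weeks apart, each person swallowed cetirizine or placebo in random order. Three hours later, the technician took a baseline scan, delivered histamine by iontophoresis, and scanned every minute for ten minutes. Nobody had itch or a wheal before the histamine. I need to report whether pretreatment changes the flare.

Could the pretreatment have left a flare of its own? That problem arises when it is injected into the test site. Even without itch or wheal, 100 µl of intradermal saline can raise perfusion over about 3 cm², and 1 mg furosemide can double the area. Those effects vary between laboratories, so anyone injecting should check them with unchallenged sites first.

These volunteers swallowed their pretreatment. No needle or injected fluid disturbed the forearm, so there is no injection flare to subtract. The iontophoresis was the same at both visits, and the ordinary paired comparison answers the question.

I will set each site's threshold at its baseline pixel mean plus two standard deviations. Flare area will be the number of connected pixels above that level around the histamine site, times the area of one pixel. Then I will take cetirizine minus placebo for each person at matching times, and report the mean difference with its confidence interval. A smaller area after cetirizine can be read as a reduced histamine flare.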